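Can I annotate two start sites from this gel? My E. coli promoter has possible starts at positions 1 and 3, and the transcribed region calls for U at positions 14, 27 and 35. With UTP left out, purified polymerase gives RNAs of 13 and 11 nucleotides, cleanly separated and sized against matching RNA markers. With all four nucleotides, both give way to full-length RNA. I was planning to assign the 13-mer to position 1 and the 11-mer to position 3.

**Accepted answer:** Yes, those assignments follow from your lengths.

The thing to check in this assay is whether two different RNAs could be the same size. Polymerase sometimes gets past the place where it lacks a nucleotide and halts at the next one. When the distance between two stops equals the distance between the starts, RNA from the later start lands exactly on the band expected from the earlier one. That band then needs its 5′ end identified before it counts as evidence.

Your starts are 2 positions apart, whereas your first two U positions are 13 apart. Subtract the start from the stop to get each possible length. Position 1 gives 13, 26 and 34 nucleotides, and position 3 gives 11, 24 and 32. Nothing appears in both sets, so even a substantial leak would not put downstream RNA in your 13-mer band.

Your gel separates the products, and their disappearance when UTP is present argues against abortive transcripts. Go ahead and annotate both sites. You do not need an end-labeling experiment for this.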